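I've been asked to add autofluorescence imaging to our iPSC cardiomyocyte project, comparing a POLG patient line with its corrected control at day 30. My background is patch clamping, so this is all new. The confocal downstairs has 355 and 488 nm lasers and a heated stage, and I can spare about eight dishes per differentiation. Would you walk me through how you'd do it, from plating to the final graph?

I'd image NAD(P)H and flavins in live cells, using four dishes per line across at least three differentiations. Around day 23, replate onto Matrigel-coated glass-bottom dishes. On day 30, equilibrate for 30 minutes at 37°C in your usual glucose-containing HEPES Tyrode's.

Using a 40x objective that transmits UV, scan sequentially, collecting about 420 to 480 nm with the 355 laser for NAD(P)H and 500 to 560 nm with the 488 for flavins. Open the pinhole to 2 or 3 Airy units and focus by transmitted light. On a practice dish, find a power that bleaches under 5% over ten frames, then lock the settings. Line switching keeps the channels aligned during beating.

Take five baseline fields per dish, alternating patient and control dishes. Give two dishes per line about 1 µM FCCP and two rotenone plus antimycin A at 1 µM each, then reimage after ten minutes. NAD(P)H should fall and rise, respectively.

In Fiji, subtract background, outline cardiomyocytes and calculate flavin/(NAD(P)H + flavin), excluding bright, drug-insensitive granules, which are probably lipofuscin. Plot one point per line per differentiation, joined in pairs, with individual channels and drug responses alongside. If the lines look alike at rest, try pacing at 1 to 2 Hz, since POLG defects may only show under load.

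Acute respiratory block lowers the ratio, but lasting mtDNA defects can raise it, though that may not hold in cardiomyocytes. If the patient line reads higher, image with oligomycin before adding FCCP. A blunted NAD(P)H rise suggests impaired respiration, which you can confirm by measuring oxygen consumption.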